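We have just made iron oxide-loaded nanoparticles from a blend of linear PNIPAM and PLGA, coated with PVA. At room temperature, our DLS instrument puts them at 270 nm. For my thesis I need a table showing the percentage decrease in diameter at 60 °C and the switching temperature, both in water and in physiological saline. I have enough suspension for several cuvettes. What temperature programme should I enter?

Enter two. For the percentage, go directly from 25 to 60 °C at no less than about 10 °C/min, settle for 30 seconds, and compute 100 × (1 − hot size/cold size). Heating speed sets the size these particles retain in water, so creeping upwards can hide almost the whole decrease, even if you wait afterwards.

For the switching temperature, separately step through 30–36 °C by single degrees.

Read saline samples promptly against the water ones, because salt can drive hours of aggregation. Tabulate the achieved rate, medium and time since heating beside each percentage.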